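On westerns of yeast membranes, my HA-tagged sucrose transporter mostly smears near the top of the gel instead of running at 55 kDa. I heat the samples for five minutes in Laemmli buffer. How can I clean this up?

Stop boiling the samples, assuming that is what your heating step is. Hydrophobic transporters aggregate in hot SDS and then barely enter the gel. Take a fresh aliquot of membranes and incubate it in sample buffer at 37 °C for 15 to 30 minutes, with at least 2% SDS and 50 to 100 mM fresh DTT. Spin for five minutes at full speed at room temperature and load the supernatant. Samples that have already been boiled rarely recover.

One gel should settle it. Split a prep between room temperature for 30 minutes, 37 °C for 20 minutes, 50 °C for 10 minutes and your usual treatment, and include empty-vector membranes. Transfer the stacking gel too, so you can see what stays in the wells. Keep PMSF and a protease inhibitor cocktail in the prep, because yeast proteases can remain active in unboiled samples.

If the smear persists, the next suspect is incomplete solubilisation. Load only 5 to 10 µg of membrane protein and try a buffer containing 8 M urea and 5% SDS, again at no more than 37 °C. Resuspend the membranes thoroughly before adding it, and avoid TCA precipitation and repeated freezing and thawing.

A ladder or smear rising from a clear monomer band points more towards ubiquitination or glycosylation. Endo H or PNGase F will collapse N-glycosylated forms, but skip the kit's boiling step. Ubiquitination is common with overexpressed transporters, and a shorter induction or weaker promoter, with harvest in mid-log phase, often reduces it.

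Don't be surprised if the clean band runs at 40 to 50 kDa, since these proteins usually migrate faster than their mass predicts. A discrete band at roughly twice that size is probably an SDS-resistant dimer.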